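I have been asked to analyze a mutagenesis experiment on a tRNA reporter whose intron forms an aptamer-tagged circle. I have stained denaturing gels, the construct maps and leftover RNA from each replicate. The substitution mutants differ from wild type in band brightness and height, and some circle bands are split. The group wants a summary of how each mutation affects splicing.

Junction sequencing comes first, for wild type and every shifted mutant. I will make cDNA from the leftover RNA, run PCR with divergent primers, and align each junction to its own precursor. Exon bases gained or intron bases lost would show a changed boundary. For split bands, I will read several clones so that I am not relying on one bulk trace.

Converting band height to length would be quicker, but urea does not necessarily unfold a circle. Substitutions can reproducibly change its mobility while leaving the junction intact, and one junction can appear in two bands. How often this happens is poorly known, so each construct gets checked. Until then I will not even write "consistent with altered cleavage." Matching junctions would make conformation or modification my working explanations.

Brightness belongs in a separate column. I will calculate circle / (circle + precursor) per lane across replicates, checking both against a loading control because precursor decay inflates the fraction. I will also compare aptamer and total RNA staining of in vitro transcripts, in case a mutation simply dims the tag.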